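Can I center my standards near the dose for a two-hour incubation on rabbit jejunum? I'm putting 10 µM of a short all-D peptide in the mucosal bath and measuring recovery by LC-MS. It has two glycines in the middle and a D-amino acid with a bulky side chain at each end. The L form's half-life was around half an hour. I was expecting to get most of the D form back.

Yes, that is a reasonable plan. Trouble arises when an all-D peptide ends in free glycine, which is achiral and can still be trimmed by the mucosa. Such a peptide may last only about twice as long as its L form, though reports are mixed. Your glycines are internal and both ends are D-residues, so that estimate does not apply. Expect most to survive, and bracket the dose with your normal standards, allowing for quench dilution. Confirm recovery as usual by comparing the starting and final samples alongside a tissue-free control.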